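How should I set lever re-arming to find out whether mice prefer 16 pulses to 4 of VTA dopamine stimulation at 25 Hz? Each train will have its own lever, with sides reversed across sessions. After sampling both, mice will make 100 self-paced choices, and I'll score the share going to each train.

With freely available rewards, I first ask whether both could push the measure to its maximum, which would erase their difference. That can happen to single-lever press rates under immediate re-arming, probably because mice can't press any faster. Results differ among labs, so a rate comparison calls for piloting a lockout of about 1 s after train offset, or a moderate ratio.

However, a speed limit can only cap a score that depends on speed. Yours divides a fixed number of choices, and a mouse working flat out can still split them evenly or give nearly all to one side. Simply re-arm both levers as soon as each train ends.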